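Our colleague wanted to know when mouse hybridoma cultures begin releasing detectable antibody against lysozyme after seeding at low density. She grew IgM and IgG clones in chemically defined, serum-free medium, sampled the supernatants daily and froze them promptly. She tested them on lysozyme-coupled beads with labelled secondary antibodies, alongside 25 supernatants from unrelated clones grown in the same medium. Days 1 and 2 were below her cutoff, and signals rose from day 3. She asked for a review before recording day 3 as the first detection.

Early negatives in a bead assay deserve a second look when the sample is fresh or promptly frozen serum. Active complement can then obstruct the secondary antibody and hide weak responses while strong ones remain positive. The remedy there is 56°C for 30 minutes, followed by testing at low dilution against equally heated negatives. Results with that treatment vary among laboratories, so anyone using serum should check it on paired aliquots.

Her cultures, however, grew in defined medium without serum. These samples have no working complement system to cause that suppression. Heating would add handling and could harm the IgM, so her ordinary approach is right. The review needs only the usual steps.

1. Confirm that all days were tested at the same dilution, with the same bead lot and incubation times, so that the readings can be compared.
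2. Check that each well had enough bead events for a stable median fluorescence, and that replicate wells agree.
3. Inspect medium blanks and antigen-free beads. Both should stay near background, showing that the rise depends on antibody binding to lysozyme.
4. Verify that a known anti-lysozyme antibody of each isotype gave its expected signal.
5. Calculate separate IgM and IgG cutoffs as the mean plus three standard deviations of the unrelated supernatants, handled exactly like the test samples.
6. Dilute a late supernatant in twofold steps and confirm that the signal falls once it is below saturation. This establishes the useful range of the assay.
7. For each clone, record the first day above the cutoff and confirm that the following days stay positive.

If those checks pass, her conclusion stands. She should record first detection on day 3 and describe days 1 and 2 as not detected under these conditions, since a few cells may secrete less antibody than the assay can measure.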